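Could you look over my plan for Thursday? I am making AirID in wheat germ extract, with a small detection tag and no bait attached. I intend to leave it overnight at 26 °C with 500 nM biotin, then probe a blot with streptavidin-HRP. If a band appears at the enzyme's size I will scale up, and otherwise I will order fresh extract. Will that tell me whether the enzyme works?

No. Unfused AirID made this way shows no detectable band of its own even when active, for reasons that remain unsettled. Give it something to label instead. Incubate it with biotin, ATP, magnesium and an unbiotinylated protein of a different size carrying AviTag, the BirA acceptor peptide. Blot beside a no-enzyme control. Enzyme-dependent labelling of that protein proves catalysis only, so afterwards check proximity labelling with an AirID-bait fusion and a known partner. If the AviTag protein gains biotin, keep your extract and scale up.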